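A proliferation assay on purified rat insulin-producing cells is meant to reveal compounds that make them divide. Glucocorticoids work when added early, but can seem inactive after about a week of serum-free culture. The cells remain alive, and the cause is unknown.

Cultured rat visceral fat similarly responds to angiotensin II when collected at midday, but seems indifferent when collected at lights-on, probably for lack of a signalling protein. Both assays inherit a state established before treatment.

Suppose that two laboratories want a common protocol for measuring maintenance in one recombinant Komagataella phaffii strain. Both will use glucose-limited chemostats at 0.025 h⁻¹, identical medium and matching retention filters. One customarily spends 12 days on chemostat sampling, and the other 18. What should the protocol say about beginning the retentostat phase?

The sites agree on the test but differ in its prelude, whose effects may persist. Chemostat age matches culture age or collection hour, though no common mechanism is implied. On the limited evidence for this yeast, the slower laboratory could find nearly double the maintenance and lower viability, then wrongly suspect its instruments.

Writing "after steady state" is insufficient, because further time in the chemostat can change adaptation to near-zero growth. Specify a deadline too: confirm steady state and switch at about seven volume changes, roughly 12 days, at both sites. Move additional sampling to a separate chemostat, and report duration with every estimate. Accept a wider window only after replicated runs at different durations agree.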